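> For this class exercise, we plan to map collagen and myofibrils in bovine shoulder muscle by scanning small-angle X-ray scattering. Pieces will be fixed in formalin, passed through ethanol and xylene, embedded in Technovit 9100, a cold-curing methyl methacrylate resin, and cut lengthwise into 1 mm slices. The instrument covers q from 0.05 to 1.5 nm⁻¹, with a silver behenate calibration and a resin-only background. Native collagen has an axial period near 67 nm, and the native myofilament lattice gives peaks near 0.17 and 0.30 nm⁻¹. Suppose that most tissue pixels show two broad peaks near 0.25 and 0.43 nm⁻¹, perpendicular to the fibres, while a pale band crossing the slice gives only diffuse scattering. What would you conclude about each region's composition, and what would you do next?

Your two peaks have a ratio of 1.72, close to the square root of three expected from a hexagonal lattice. The first gives a spacing of 25 nm against 37 nm in native muscle, and both have shifted by about the same factor. Shrinkage of roughly 30% is plausible after fixation and dehydration.

Could they be collagen instead? Its third and fifth orders fall near 0.28 and 0.47 nm⁻¹, which is uncomfortably close. However, those reflections lie along the collagen fibrils, and matching your positions would need a period near 74 nm, whereas drying shortens it. Shrunken myofilament lattice fits much better.

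The pale band is harder. Collagen's first order, near 0.094 nm⁻¹, is within your range and would stay there after shrinkage, so it is tempting to conclude that collagen is absent. But that peak depends on contrast between the gap and overlap zones. Protein has about 430 electrons per cubic nanometre, water 334 and this kind of resin about 385. Replacing water with resin therefore halves the contrast and cuts intensity to roughly a quarter. Axial disorder from solvents and polymerisation could weaken the remainder, and subtracting a resin background restores neither loss.

The surviving muscle peaks show that protein is not completely contrast matched, but they come from sideways packing of different filaments and cannot show that collagen's axial pattern survived. Anatomically, a pale band crossing shoulder muscle is quite likely to be connective tissue. It could also be fat, extracted by xylene and replaced with resin, which would scatter diffusely too.

I would therefore confidently label the main region as myofibrils with a shrunken lattice, and leave the band unassigned, with collagen still a strong candidate. Next, cut a thin section from the matching block face, remove the resin and stain with picrosirius red to distinguish collagen bundles from emptied fat cells. Also scan one piece of tendon wet and another after your full embedding procedure. If embedding erases its reflections, make the class collagen map from hydrated slices.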